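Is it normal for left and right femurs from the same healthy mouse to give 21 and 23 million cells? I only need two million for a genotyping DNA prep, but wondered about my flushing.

Yes, that's normal, and your flushing sounds fine. Both counts are good yields for an adult mouse femur, and a difference of about 9% is within ordinary hemocytometer error. Counting 100 to 200 cells carries roughly 7 to 10% sampling variation on its own.

Either femur gives you ten times what you need, so you can go straight to the prep:

1. Mix the suspension well and take about a tenth of one femur's cells. Resist adding much more, since standard spin columns are usually rated for about five million cells and overloaded lysates become viscous.

2. Pellet at 300 to 400 × g for five minutes and remove the supernatant. You can skip red cell lysis for a column prep, because the washes remove the hemoglobin.

3. Resuspend as your kit directs, typically in 200 µL of PBS, before adding proteinase K and lysis buffer. A fully dispersed pellet lyses much more evenly.

4. Elute in about 100 µL. Expect roughly 5 to 10 µg of DNA, of which 10 to 50 ng is plenty for each PCR.

If you aren't extracting today, freeze the drained pellet at minus 20 or minus 80 °C. A second pellet makes a handy backup in case the genotyping needs repeating.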